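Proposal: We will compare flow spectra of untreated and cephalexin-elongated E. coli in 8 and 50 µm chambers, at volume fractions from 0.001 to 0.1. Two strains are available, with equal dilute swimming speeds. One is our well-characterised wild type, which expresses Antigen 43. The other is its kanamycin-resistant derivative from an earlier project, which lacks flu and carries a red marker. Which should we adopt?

Review: Equal performance in isolation is a poor guide for an experiment dominated by collisions. Whatever is used to reshape the swimmers may also affect whether they part after touching, and both changes will enter the same spectrum.

In your wild type, cephalexin can greatly intensify clumping through Antigen 43, the product of flu, without disturbing individual swimming. Why is unknown. Clumps might add correlated motion that you would assign to length, although the bias is unmeasured.

I recommend the derivative for both lengths. Verify that, untreated, it matches the parent's collective motion and chemotaxis. Then verify that elongated cells swim normally and remain unclumped at 0.1 through your longest recording. Evidence in such a background is limited, but plan for longer cells to show weaker collective motion at 50 µm and no difference at 8 µm.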